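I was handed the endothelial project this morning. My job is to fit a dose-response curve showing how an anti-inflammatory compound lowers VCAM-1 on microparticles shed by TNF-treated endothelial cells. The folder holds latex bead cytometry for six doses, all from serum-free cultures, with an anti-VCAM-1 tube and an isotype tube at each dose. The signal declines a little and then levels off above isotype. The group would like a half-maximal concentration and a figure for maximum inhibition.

Both numbers assume that I am fitting VCAM-1, and nothing here establishes that. An antibody can adhere to particles lacking its target while the isotype and empty beads stay dim. That plateau might be background, and so might the whole curve.

I need particles from cells that I have confirmed lack VCAM-1 even after TNF, ideally two types. I'll make repeated preparations by our exact procedure and stain equal protein with the same conjugate at the same concentration, alongside fresh dose samples.

I also need antibody on blocked beads alone, given the mixed experience with blocking latex. If that tube stays bright, I'll try staining first, washing at 20,000 × g for an hour, and then coupling. Pelleting might carry aggregates along, so antibody alone gets the same treatment. The negative particles stay in under either order.

Then I'll subtract their fluorescence at each dose. I'll fit only if the compound-free difference consistently clears the scatter among negatives. Otherwise I'll report that no specific staining was detected and that inhibition cannot be estimated.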